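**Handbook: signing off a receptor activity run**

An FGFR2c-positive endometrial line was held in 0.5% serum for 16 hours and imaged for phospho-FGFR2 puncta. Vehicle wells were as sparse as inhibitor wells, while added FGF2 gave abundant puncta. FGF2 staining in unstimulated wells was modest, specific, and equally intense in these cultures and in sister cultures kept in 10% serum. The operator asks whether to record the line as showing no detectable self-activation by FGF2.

Sparse basal puncta arise when little ligand engages the receptor. They can mislead when starvation has suppressed the cells' own FGF2, but here its staining is unchanged.

1. Keep the low-serum data, because ligand expression survived and this condition reduces interference from serum.
2. Compare puncta per nucleus as usual. Added FGF2 shows that the receptor responds, and the inhibitor defines background.
3. Record no detectable autocrine activation. No repeat is needed.
4. File the staining with the result, and check it for each new line, since starvation effects vary between cells and labs.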